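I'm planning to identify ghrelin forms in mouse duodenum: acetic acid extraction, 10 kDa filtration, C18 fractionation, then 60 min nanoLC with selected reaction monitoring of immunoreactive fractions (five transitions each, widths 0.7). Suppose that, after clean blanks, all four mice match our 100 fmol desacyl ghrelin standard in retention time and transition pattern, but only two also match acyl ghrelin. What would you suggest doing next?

Selected reaction monitoring requires a peptide to match in precursor mass, fragment masses and retention time. An unrelated gut peptide could share a transition, but matching five in the right proportions, at the right time, in an immunoreactive fraction is very unlikely. With clean blanks, I would accept desacyl ghrelin in all four mice and acyl ghrelin in two.

The two negatives do not establish absence. Ghrelin's Ser3 octanoyl ester is readily hydrolysed to give the desacyl form, and the acyl peptide may also simply be near your detection limit.

Next, I would spike isotope-labelled acyl ghrelin into the remaining fractions and rerun them to check sensitivity. Then repeat with fresh tissue from mice matched for feeding state, freezing or boiling it promptly, keeping extracts acidic, and including an esterase inhibitor such as AEBSF. Add the labelled standard at homogenization, so that labelled desacyl ghrelin reveals hydrolysis and low total recovery reveals losses. If recovery is good and mice still differ, the variation is probably biological.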